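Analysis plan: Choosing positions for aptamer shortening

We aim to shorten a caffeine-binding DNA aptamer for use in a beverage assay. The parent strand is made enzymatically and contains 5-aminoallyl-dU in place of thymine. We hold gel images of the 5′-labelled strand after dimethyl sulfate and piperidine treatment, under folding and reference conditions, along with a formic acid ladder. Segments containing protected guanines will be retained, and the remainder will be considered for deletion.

These bands arise where piperidine breaks the treated strand, which happens at aminoallyl-dU (X) as well as at the usual purines. We will therefore assign the ladder to A, G and X, and the dimethyl sulfate lanes to G and X, using the known sequence. Only guanines will be scored for protection. Treating X as a gap would displace the numbering and could lead us to delete an essential segment. Because evidence for X cleavage is limited to one aptamer, we will check ambiguous bands against a thymine-containing copy before choosing deletions.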